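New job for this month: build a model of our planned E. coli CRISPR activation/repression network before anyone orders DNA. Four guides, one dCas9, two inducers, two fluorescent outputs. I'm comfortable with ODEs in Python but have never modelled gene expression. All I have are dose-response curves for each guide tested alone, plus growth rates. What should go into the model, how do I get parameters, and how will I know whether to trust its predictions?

Build a small ODE model in which the guides compete for one dCas9 pool, since that is the main thing your single-guide curves will miss.

1. Track four guides, their dCas9 complexes and two reporters. Make production a Hill function of inducer, treat binding as at equilibrium, and conserve total dCas9, plus activator if shared.
2. Set each promoter's output between basal and fully activated or repressed levels according to occupancy. Start without cooperativity.
3. Dilute proteins and complexes at your measured growth rate. Assume free guides last minutes and reporters mature in roughly 10 to 60 minutes, depending on the protein.
4. Subtract autofluorescence and fit all curves together on a log scale with scipy's least_squares, sharing inducer parameters. Expect to recover baseline, maximum effect and midpoint, but not individual binding constants.
5. Sample what you can't fit, especially dCas9 abundance and guide affinities, over a hundredfold range, and keep every parameter set that matches the data. Give each scaffold its own affinity, since plain sgRNAs can outcompete MS2 activation guides and suppress activation. Also model all four on the MS2 scaffold, sharing the activator, which evens the competition and should still allow repression downstream of a promoter.

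Trust designs that work across most of that ensemble, and check that the fit predicts doses you held out. Steady-state curves cannot validate timing, so treat predicted dynamics as rough.

The best real test is to repeat one curve with a second, competing guide present, if existing plasmids allow, and add a time course. Ideally pair an activation guide with a non-targeting plain sgRNA, since the scaffold effect doesn't appear in every setup. Write down your prediction first. Agreement within about twofold justifies ordering, with a few promoter strengths for the most sensitive node.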